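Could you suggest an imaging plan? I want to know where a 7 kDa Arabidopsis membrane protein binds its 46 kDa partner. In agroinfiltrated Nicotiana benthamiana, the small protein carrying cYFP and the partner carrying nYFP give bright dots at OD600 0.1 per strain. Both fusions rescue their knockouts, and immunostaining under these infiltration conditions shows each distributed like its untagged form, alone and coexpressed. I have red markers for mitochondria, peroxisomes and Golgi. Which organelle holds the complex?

The deciding detail is that your exact fusions already function and localize like the untagged proteins. A YFP fragment can cover a targeting signal, especially on a tiny membrane protein, so that a bright pairing misses a compartment. Untested constructs would therefore need comparisons of fragment assignment, tagged terminus and expression level. Your rescue and immunostaining have answered that concern, so go ahead with the pairing you have.

1. Prepare three mixes, each containing your two fusion strains and one red marker. Keep every strain at OD600 0.1, for a total of 0.3, since that is the level you validated.

2. Include a negative control, ideally a nonbinding partner variant that accumulates equally well in the same membrane. Reassembled YFP is effectively irreversible, so even correctly targeted proteins can give signal through chance encounters. Add samples with each fluorophore alone to check bleed-through.

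3. Image live tissue at the time point you validated, usually three days after infiltration. Scan the channels sequentially, avoid saturation, and use identical settings for samples and controls.

4. For each marker, measure Pearson and thresholded Manders coefficients in about ten regions. Use Costes randomization to check that the overlap exceeds chance, and carry out three independent experiments.

5. Record short time series. Dots that belong to an organelle will keep traveling with its marker, whereas passing neighbors will separate.

6. Draw line profiles across the labeled organelles. YFP extending beyond an internal marker suggests that the complex lies at the outer membrane.

If the dots consistently follow a marker and the negative control stays dim, report that organelle as a site of interaction. Present the rescue and immunostaining alongside the images, because they are what justify using a single configuration.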